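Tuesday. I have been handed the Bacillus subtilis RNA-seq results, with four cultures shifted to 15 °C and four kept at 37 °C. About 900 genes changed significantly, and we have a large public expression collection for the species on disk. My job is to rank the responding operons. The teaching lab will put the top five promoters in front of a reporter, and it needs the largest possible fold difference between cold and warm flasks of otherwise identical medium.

Do I need to account for how variable these genes generally are? That matters when seeking unusually strong pathway responses, because habitually variable genes crowd out constrained ones. But this reporter needs sheer fold induction. A promoter that rises fiftyfold serves the class however readily it moves elsewhere, and one that barely doubles is a poor choice however remarkable that is for it. Regressing out plasticity would discard what I am selecting for. I will rank significantly induced operons by ordinary shrunken log2 fold change, check that their expression is high enough to detect, and send five for testing.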